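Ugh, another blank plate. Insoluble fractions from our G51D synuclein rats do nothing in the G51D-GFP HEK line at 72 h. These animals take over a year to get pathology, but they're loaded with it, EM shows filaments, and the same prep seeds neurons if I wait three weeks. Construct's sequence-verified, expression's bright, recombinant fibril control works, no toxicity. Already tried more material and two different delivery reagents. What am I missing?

My best bet is that this strain grows too slowly in your reporter, despite the matching sequence. It takes a year in rats and three weeks in neurons, while your recombinant control only shows that the reporter accepts that particular fibril.

Try a full-length G51D,A53T double mutant, keeping G51D to fit the fold and adding A53T for speed. This can work for E46K seeds but may not carry over to G51D, so compare both reporters, each against its own background with control rat extract.

Meanwhile, reseed with freshly sonicated material and carry the cells for two to three weeks, in low serum with minimal splitting, since division dilutes slow seeds. Image weekly.

Next, GFP may not fit this fold. Run untagged G51D in parallel and stain for pS129 after detergent extraction. Check species too: if the rats are knock-ins and your construct is human, add rat G51D.

Late puncta or rescue by A53T suggest kinetics, while signal only with untagged or rat protein points to the substrate. If everything stays blank, use the neurons as your assay.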